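A strong response in part of a sample looks feeble when measured across all of it. Our imaging users meet this with TIE2, a receptor on blood-vessel cells. Weak ligands can switch it on at cell junctions alone, yet seem inactive in whole-cell extracts, probably because most of the receptor stays off. Examining junctions separately reveals the activity.

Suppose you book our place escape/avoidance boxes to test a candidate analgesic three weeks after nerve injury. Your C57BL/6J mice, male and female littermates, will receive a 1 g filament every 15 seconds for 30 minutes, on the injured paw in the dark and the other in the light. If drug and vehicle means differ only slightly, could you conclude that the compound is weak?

Those means span two populations, so a flat response in one could obscure a substantial response in the other. Your pooled mean is the extract, and males may be the junctions. Limited evidence suggests that females can fail to acquire avoidance on a schedule that works for males, and nobody knows why. You might abandon a useful compound because some mice had no avoidance for it to relieve.

Splitting the drug results by sex is not enough, since that could falsely suggest a male-specific drug. We ask you first to confirm that vehicle animals shift toward the light within each sex. Export five-minute bins, as total time in light can miss the failure, and examine last-minus-first percentages with confidence intervals. Judge the compound by drug-versus-vehicle shifts wherever controls pass, merging sexes only if both pass and look similar. For a sex whose controls fail, present the data and report efficacy as inconclusive.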